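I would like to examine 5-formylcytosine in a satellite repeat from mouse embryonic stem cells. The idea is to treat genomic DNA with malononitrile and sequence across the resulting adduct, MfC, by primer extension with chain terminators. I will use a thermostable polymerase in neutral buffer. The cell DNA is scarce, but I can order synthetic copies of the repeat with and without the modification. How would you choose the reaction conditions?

Start with dATP reduced to 37.5 µM and dGTP increased to 150 µM, alongside 75 µM dCTP and 75 µM dTTP. MfC's habit of reading as T suggests the reverse. Yet on short synthetic DNA at pH 7.0, Thermo Sequenase inserts either purine opposite it and pauses after A, creating bands that mimic termination. A surplus of G removes part of that background.

Will the benefit carry over to your polymerase and mouse DNA? My guess is that it will, so try it on the synthetic copies first. Treat both with malononitrile and extend them without terminators, once in this mix and once with all four dNTPs at 75 µM. Compare the MfC-specific stop with the full-length product in each.

Would still less dATP help a stubborn stop? I think it could, but first confirm an inserted A in that product by mass spectrometry.

Stay with equal dNTPs if they produce no MfC-specific stop. If there is one and the G-rich mix reduces it, take that mix to a small genomic aliquot, with a terminator-free lane beside it.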